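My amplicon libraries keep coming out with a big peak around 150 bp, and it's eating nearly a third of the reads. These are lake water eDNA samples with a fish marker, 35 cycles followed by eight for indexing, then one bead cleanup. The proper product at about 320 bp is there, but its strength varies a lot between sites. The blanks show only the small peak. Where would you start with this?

Start by adding a bead cleanup between the two PCRs. The 150 bp peak is almost certainly primer dimer that has acquired adapters. It wins where fish DNA is scarce, and seeing only that peak in the blanks fits.

Try 0.9× beads after the first PCR and 0.8× after indexing, testing on a spare library to check that you keep the 320 bp product. For existing libraries, one or two 0.8× cleanups of the pool should help, with gel selection as the fallback. Aim for almost no visible dimer, because short fragments cluster preferentially.

To find the source, run a blank and a weak sample on a gel after each PCR. A small band after the first implicates the marker primers, so use a hot-start enzyme, reduce primers to about 0.2 µM and try annealing 2–3 °C higher. If it appears only after indexing, halve the index primers.

The variation between sites may reflect real fish DNA levels or inhibition. Test a weak extract neat and at 1:5 and 1:10. If dilution improves it, add BSA or use an inhibitor removal column. Otherwise, pool more PCR replicates or filter more water rather than adding cycles.

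When pooling, use the concentration of the 320 bp peak, since Qubit counts dimer too, and keep sequencing the blanks.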